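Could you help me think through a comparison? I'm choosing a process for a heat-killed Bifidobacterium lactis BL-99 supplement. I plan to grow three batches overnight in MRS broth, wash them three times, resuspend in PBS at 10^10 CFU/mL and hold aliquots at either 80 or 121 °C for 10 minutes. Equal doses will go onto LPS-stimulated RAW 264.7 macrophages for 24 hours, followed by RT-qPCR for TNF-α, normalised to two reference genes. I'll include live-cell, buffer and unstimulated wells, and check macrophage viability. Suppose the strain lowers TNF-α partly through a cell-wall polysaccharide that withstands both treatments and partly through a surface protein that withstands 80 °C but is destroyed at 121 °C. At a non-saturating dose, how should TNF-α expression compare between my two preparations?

Heat-killing protocols rely on the target being a vegetative cell with ordinary heat sensitivity, so I first wondered whether survivors at 80 °C could lend that preparation extra activity. B. lactis is fairly hardy for a bifidobacterium, but it forms no spores, and washed cells in PBS have little of the protection that fat, sugar or drying provides. Ten minutes at 80 °C should kill by many orders of magnitude, even at 10^10 CFU/mL. To distort your comparison, survivors would need to make up an appreciable fraction of the dose or regrow substantially, which is unlikely for a few injured anaerobes in aerated culture medium. Start timing once the liquid reaches temperature, and confirm the kill by anaerobic plating.

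Dosing by the original count also assumes that both preparations still deliver the same amount of material. Autoclaving can shed wall components into the liquid, so washing afterwards could discard some polysaccharide. You wash before heating, however, so equal volumes of well-mixed whole suspension will carry it over either way. Heating could also alter the exposure of inflammatory wall ligands, but to reverse the ranking, this would have to favour the autoclaved material enough to outweigh the lost protein. Nothing here suggests that, particularly in cells already stimulated by LPS.

I would therefore expect lower TNF-α expression with the 80 °C preparation than with the 121 °C preparation, and both should fall below the LPS-plus-buffer control. The 80 °C material retains both suppressive components, while the 121 °C material retains only the polysaccharide, and a non-saturating dose lets that difference show. The size of the gap depends on the protein's share of the activity, so I can't give a fold change. For TNF-α suppression, 80 °C is the better process.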